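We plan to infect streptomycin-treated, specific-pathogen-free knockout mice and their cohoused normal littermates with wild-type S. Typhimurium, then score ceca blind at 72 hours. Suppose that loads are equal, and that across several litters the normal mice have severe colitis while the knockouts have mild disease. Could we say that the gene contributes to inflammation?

Weak disease despite plentiful bacteria raises the question of whether the preparation left a community that supports little response. That happens after streptomycin with SPI-2 mutants, particularly on day one, and ampicillin is then the better choice for a resistant strain.

The problem concerns those mutants or very early sampling. You are using wild-type bacteria at three days, when streptomycin pretreatment ordinarily gives robust colitis, as your severely inflamed littermates would confirm. So yes, that result would support a contribution from the gene that isn't explained by luminal load. Keep your pretreatment, compare scores with litter taken into account, and report the effect for that endpoint.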